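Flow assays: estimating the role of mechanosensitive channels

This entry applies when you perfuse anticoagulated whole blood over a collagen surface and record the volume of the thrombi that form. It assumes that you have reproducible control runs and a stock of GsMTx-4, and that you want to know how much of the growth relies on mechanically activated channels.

Testing GsMTx-4 against vehicle alone is common but can inflate the answer: at 2.5 µM it also weakens P2X1 calcium responses by about 40%, and P2X1 helps build thrombi.

1. Confirm that 1 µM NF449 abolishes P2X1 responses, because leftover activity would remain open to GsMTx-4.
2. Run solvent-matched vehicle, GsMTx-4, NF449 (N) and both drugs (NG) from one donation, because donors vary.
3. Report 100 × (1 − NG/N), because both arms then lack P2X1 activity.
4. State the denominator, because NF449 itself shrinks thrombi.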